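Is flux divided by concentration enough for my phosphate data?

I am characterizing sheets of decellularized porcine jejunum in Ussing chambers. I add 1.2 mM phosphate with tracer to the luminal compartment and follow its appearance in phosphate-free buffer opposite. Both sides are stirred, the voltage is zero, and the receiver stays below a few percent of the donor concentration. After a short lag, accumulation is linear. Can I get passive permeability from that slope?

Yes. Use P = (dQ/dt)/(A·C), where dQ/dt is the steady rate of phosphate arrival, A is the exposed area, and C is the donor concentration.

That formula can mislead with living intestinal epithelium. There, phosphate carriers may provide a large share of absorption at low millimolar levels even when saturated and weakly expressed. One then has to swap the donor and receiver sides and compare fluxes before treating the result as passive.

Your sheets are decellularized, so there are no cells to move phosphate actively. Diffusion accounts for the transfer, and you do not need a reversed run to exclude a carrier.

Leave the initial lag out of the fit, correct for tracer removed during sampling, and convert counts to nanomoles with the donor's specific activity. Use nmol/s for the slope, cm² for area and 1,200 nmol/cm³ for concentration to obtain cm/s. Your receiver is dilute enough to neglect backflow. Report the value as the passive phosphate permeability of the scaffold, along with its thickness, the temperature and the pH.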